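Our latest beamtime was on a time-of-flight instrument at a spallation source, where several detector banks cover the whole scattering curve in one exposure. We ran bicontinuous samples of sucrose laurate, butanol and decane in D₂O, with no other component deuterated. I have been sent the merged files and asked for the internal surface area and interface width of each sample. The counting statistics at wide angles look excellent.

Most people would fit I = Kq⁻⁴exp(−q²t²) and quote the output. However, sucrose headgroups probably add their own high-q scattering on any instrument, making the width t too low and the area too high.

I will fix the background independently, subtract it, and see whether q⁴exp(q²t²)I reaches a plateau. I will also check the area against 14φ(1−φ)/d, using the peak's period d and the oil fraction φ of oil plus water. An excess suggests inflation. A plateau lets me quote apparent values, while a persistent shoulder means I withhold both.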